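Can something score best for the wrong reason? In brain imaging, smoothing that respects anatomical borders can beat ordinary smoothing simply because it blends fewer points, when the score punishes blending. Any score with a hidden second contributor can reward that contributor instead of the quality being sought.

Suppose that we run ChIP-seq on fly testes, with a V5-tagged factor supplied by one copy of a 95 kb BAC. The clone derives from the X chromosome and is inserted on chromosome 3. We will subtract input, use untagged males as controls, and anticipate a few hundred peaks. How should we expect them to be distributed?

The regions being scored differ in abundance as well as binding, and the more abundant can win on that alone. Copy number is our hidden contributor, as the amount of blending is the imager's. Transgene reads align to the X, doubling coverage over those 95 kb and probably doubling the background differences left by subtraction.

Be prepared, then, for apparent targets crowded across that interval despite both controls. They can exceed a quarter of all calls, although that figure rests on little evidence. Handle them as follows.

1. Obtain the clone's coordinates, or find its plateau in tagged versus untagged input.
2. Exclude every peak inside, regardless of significance.
3. Derive the motif from the remaining peaks.
4. Restore individual peaks only on independent evidence, such as a strong match near a distinct summit, where chance matches are rare.
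5. Report the others as unresolved, including any at the factor's own gene.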